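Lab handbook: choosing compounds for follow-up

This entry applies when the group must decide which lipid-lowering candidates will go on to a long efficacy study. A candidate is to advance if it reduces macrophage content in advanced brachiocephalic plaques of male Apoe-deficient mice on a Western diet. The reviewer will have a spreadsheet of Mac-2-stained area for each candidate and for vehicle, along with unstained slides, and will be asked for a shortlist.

Each spreadsheet value arises from antibody binding to galectin-3, so it reflects both how many cells are present and what share of them carry that protein. In advanced mouse plaques, most CD68-positive cells are Mac-2-negative. Treatment can alter that share, as pravastatin does by shrinking the negative population. If a candidate halved the CD68-positive cells and doubled their Mac-2-positive share, the double-positive count would be unchanged, and a useful compound could be discarded. Whether your candidates shift the share has to be measured.

1. Relabel the column "Mac-2-positive area" and postpone the ranking. These values leave total macrophage content undetermined.
2. Retrieve spare slides from every arm, including apparent failures, because a hidden benefit could lie among them.
3. Co-stain for CD68 and Mac-2. Include a nuclear dye so that cells can be counted, and matched IgG controls so that nonspecific signal can be recognised.
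4. Count the full plaque cross section on three to five sections per animal, since selected fields may not represent the lesion.
5. Tabulate CD68 content and, in another column, double-positive cells divided by all CD68-positive cells. Compare each with vehicle. This is the decisive step, because it separates a change in cell abundance from a change in labelling.
6. Look for CD68 overlap with smooth muscle actin, because smooth muscle cells can take on CD68. They can also lose actin, so a negative result leaves their contribution open. A claim about origin would need lineage tracing.
7. Consider reusing the original ranking only if the positive fraction is high and alike in all arms, and few Mac-2-positive cells lack CD68. Otherwise the markers are not interchangeable.

Draw up the shortlist from the reduction in CD68 content, describe it under that name, and show the Mac-2-positive fraction beside each candidate.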